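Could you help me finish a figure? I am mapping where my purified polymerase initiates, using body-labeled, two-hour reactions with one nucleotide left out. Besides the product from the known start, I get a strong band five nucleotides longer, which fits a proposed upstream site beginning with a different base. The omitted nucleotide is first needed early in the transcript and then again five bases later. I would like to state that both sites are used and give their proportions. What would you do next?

Hold off on that statement, because your known start could produce both bands. If misincorporation or a trace of the omitted nucleotide gets polymerase through the first stop, it halts five bases later, exactly at your proposed upstream length. For now, the upstream contribution lies anywhere between nothing and its apparent value.

1. Most importantly, repeat the reaction with the known start's γ-32P nucleotide as the sole label. Avoid phosphatase, and run inactive enzyme to check for kinase activity. Polymerase-dependent label in the upper band reveals read-through. Record the upper/lower ratio as r.

2. Separately, try the upstream site's γ nucleotide. A signal supports initiation there, although the band may still be mixed. A blank could reflect diluted label or missing cellular factors.

3. Correct a matching body-labeled lane. Divide the lower signal by its labeled-phosphate count to obtain S. Upstream RNA is U = (upper signal − rSn)/m, with n and m the labeled-phosphate counts of the read-through and upstream products. Report U/[U + S(1 + r)] if turnover is similar and further leakage is negligible.

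4. Try briefer incubations and cleaner nucleotides. A falling upper-band share would also point to read-through.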